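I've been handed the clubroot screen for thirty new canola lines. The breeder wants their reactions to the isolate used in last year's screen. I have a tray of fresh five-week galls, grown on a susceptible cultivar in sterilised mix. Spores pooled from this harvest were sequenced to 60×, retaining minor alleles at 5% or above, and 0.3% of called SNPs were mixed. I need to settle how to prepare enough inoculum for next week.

Do these galls need purifying first? That would matter if they held a mixture of genotypes, in which case I'd raise isolates from individual washed host cells and verify them. But this very harvest has only 0.3% mixed calls, with adequate depth and filters that would reveal a substantial mixture. That is comfortably within the roughly 1% limit, so another isolation would cost five weeks for little gain. I'll homogenise the galls, filter and count the spores, and inoculate as usual with a susceptible control, reporting the reactions as specific to this isolate.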